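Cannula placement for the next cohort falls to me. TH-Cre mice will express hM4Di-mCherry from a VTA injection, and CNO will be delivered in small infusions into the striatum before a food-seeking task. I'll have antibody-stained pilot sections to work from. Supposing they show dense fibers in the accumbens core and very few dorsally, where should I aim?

I should aim at the dense fusion staining in the core. A local infusion needs receptor near the cannula tip, and the tag shows me where detectable receptor is.

Faint dorsal label would give me pause if we were injecting CNO systemically and calling the dorsal striatum spared. The fusion can mark less territory than unfused mCherry, and a drug reaching the midbrain cell bodies could reduce output along poorly stained axons. But our CNO goes down a cannula, and I'm choosing its destination from strong positive staining. Any additional axons elsewhere wouldn't make the core a worse target. An unfused reporter wouldn't improve the choice either, because it fills axons without showing whether they carry receptor.

So I'll do the ordinary things. I'll confirm labeled cell bodies in the VTA, align the striatal sections to the atlas, and find the patch of core that stains consistently across the pilot mice. Then I'll set the guide depth, allowing for the injector's protrusion, so that the tip lands in the middle of that patch.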